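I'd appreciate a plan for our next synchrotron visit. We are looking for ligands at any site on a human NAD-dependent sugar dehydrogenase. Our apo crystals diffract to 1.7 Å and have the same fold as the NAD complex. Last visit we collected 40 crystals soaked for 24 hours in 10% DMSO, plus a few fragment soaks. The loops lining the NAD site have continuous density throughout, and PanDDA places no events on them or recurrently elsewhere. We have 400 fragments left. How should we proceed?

Go ahead with your apo crystals.

An apo enzyme becomes a poor screening system when the missing cofactor leaves nearby loops free to vary among crystals. PanDDA compares each dataset with the average, so that variation can swamp the real ligands with false events. Your resolution and matching fold would not exclude it, and with only those to go on I would suggest growing crystals with saturating NAD. However, your loops are well defined and quiet in crystals that have been through the actual soak. You have the reproducible ground state that the analysis requires, so there is no reason to develop another crystal form.

1. Keep the construct, crystallization conditions and harvesting procedure that you used last time. Continue to omit substrates and inhibitors so that fragments can reach their pockets.
2. Finish the ground-state model against a good solvent-only dataset. Include any terminal residues with interpretable density.
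3. Soak one fragment per crystal, keeping to 10% DMSO for 24 hours. A fragment concentration of 100 mM is a reasonable starting point where solubility and the crystals allow it.
4. Process all datasets consistently against that model, and run PanDDA with your existing solvent-only data included.
5. Inspect each event map. Accept a fragment when its shape fits the density and its contacts make chemical sense. Record which assignments rest mainly on event maps, because weak binders may be barely visible in conventional maps.
6. Look carefully at unexplained density next to convincing ligands. A fragment can stabilize a real alternative protein conformation that deserves modeling.
7. Group the hits by site and take them into an activity assay, since binding alone does not show inhibition. Check any in the NAD pocket against other dehydrogenases, as they are likely to be unselective.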